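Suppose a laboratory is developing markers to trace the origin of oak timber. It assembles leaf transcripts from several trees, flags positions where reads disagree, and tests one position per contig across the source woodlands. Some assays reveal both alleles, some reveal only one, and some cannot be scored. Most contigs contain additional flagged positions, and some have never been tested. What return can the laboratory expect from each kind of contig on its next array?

A candidate becomes a marker only if its assay works and its site varies. Write the yield as Y = S × P, where S is assay success and P is the polymorphic fraction of working assays.

S depends largely on the DNA under the oligos. Transcripts omit introns and can miss nearby variants, either of which can spoil an assay on genomic DNA. Moving to another site usually escapes the obstacle. Earlier failure should therefore change S little, and it says little about P.

P depends on whether the disagreeing reads represent common variation. A read spans many positions, so a few erroneous reads or one rare haplotype can generate several predictions together. Finding one monomorphic lowers P for the rest, even though their assays work normally. Treating both disappointments alike misses this shared origin.

The argument gives the direction but not the size. As a working value, let P fall by a third. If the first array yielded Y, expect about Y from untried or failed contigs and 2Y/3 from monomorphic ones. A failed contig is then about 1.5 times as productive to retry. The procedure follows from this.

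1. Label earlier results as failed, monomorphic, polymorphic or probably paralogous, suspecting paralogy when observed heterozygosity exceeds about 0.9.
2. Draw first and equally on untried and failed contigs, avoiding the old oligo sites.
3. Leave monomorphic contigs until last, even if they score well for design.
4. Favour more than two minor-allele reads, preferably from different trees, including for hand-picked genes. This untested cutoff will favour common alleles.
5. After genotyping, estimate S and P for each category with binomial confidence intervals, and revise the order.

The last step matters because the mechanism is inferred and the evidence is sparse. Short exons or very dense polymorphism could make failure persist along a contig. Monomorphism also means less if few trees, or trees distant from the discovery sample, were tested.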